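A control video is meant to show how detached people feel when nothing has been done to induce detachment. However, solitary viewing of nature scenes in low light brings on some of that feeling, perhaps through immersion, narrowing the gap between groups.

Control mice in a conditional knockout should likewise show normal gene function. In one Atf4 line, the DNA inserted to permit deletion has already stopped protein production, so deletion adds nothing. Both baselines have already moved in the treatment's direction.

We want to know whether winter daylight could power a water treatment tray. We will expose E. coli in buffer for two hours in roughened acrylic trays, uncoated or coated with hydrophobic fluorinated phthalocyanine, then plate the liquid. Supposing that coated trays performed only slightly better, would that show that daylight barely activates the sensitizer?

| Baseline | Unintended action | Tempting conclusion |
|---|---|---|
| Video | Causes detachment | Weak induction |
| Control mice | Protein already missing | Unimportant gene |
| Uncoated tray | Removes cells, probably by adhesion | Insufficient light |

It would not, because the gap may underestimate killing. Unlike the mouse insertion, though, the tray's action need not persist in the treated group, so each tray needs its own baseline.

The fluorinated coating can reduce that loss to almost nothing, making its subtraction unjustified. Since support for this is narrow, run foil-wrapped and exposed trays of both kinds, in triplicate at matched temperatures. Calculate exposed-minus-wrapped log reductions, and subtract the uncoated difference from the coated one.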